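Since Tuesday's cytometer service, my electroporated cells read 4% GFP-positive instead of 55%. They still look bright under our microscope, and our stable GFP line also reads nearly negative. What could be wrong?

The fault is almost certainly in the cytometer or its settings, since your stable line has also gone negative and the cells are still visibly green. Keep your electroporation protocol as it is, and check these in order.

- The settings or template may have been reset. Compare the GFP voltage or gain, channel assignment, log scaling and compensation with a file from before Tuesday, as FCS files usually store the voltages. Restore the old values, and check that the scatter gate and threshold still capture cells rather than debris.
- A filter or mirror may have been swapped or badly seated. GFP needs the 488 nm laser and a bandpass near 530/30 or 525/40. Ask the manager to check the actual filters against the software configuration.
- The blue laser may be weak or misaligned, or its delay may be wrong. Scatter usually comes from this laser, so normal scatter argues against outright failure. Rerunning the instrument setup can correct the delay, but alignment or a disconnected detector needs the engineer.

The quickest way to separate these is to run the QC beads and compare them with the last report before the service. Normal beads point to your experiment settings. A loss in the green channel alone points to its filter or detector, while weak or broad peaks across the blue laser channels suggest the laser, alignment or fluidics. If the beads fail, send both reports to the service company and request a return visit.

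After the fix, run parental cells and your stable line with compensation off, and redraw the gate once they separate clearly. If the cause was only gating or compensation, you can probably recover your existing data by reanalysis.

For samples that cannot wait, borrow another cytometer or count green cells against a Hoechst stain. Tell the facility today, since other users' data may be affected too.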